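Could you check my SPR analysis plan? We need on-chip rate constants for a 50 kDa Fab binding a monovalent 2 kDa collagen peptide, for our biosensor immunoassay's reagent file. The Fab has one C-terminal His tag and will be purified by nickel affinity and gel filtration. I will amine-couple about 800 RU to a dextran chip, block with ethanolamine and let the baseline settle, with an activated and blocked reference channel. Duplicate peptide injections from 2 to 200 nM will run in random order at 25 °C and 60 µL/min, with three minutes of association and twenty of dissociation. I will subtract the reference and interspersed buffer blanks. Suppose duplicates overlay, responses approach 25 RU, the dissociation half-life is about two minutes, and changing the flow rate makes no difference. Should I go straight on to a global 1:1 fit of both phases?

The size of your signal is a useful test of what is binding. A 2 kDa peptide on 800 RU of a 50 kDa Fab should give at most about 32 RU, assuming similar responses per unit mass. Approaching 25 RU fits one peptide per Fab with roughly four fifths of the surface active, which is reasonable after amine coupling. Collagen peptides can form triple helices, but such a short one is unlikely to do so at nanomolar concentrations, and your response gives no hint of the extra mass. With a monovalent peptide and a gel-filtered Fab, avidity has little room to operate.

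Slow delivery to the surface could distort both rates by limiting association and encouraging rebinding. However, delivery depends on flow, and your curves do not. A small, rapidly diffusing peptide at 60 µL/min is also a favourable case. Nor should the His tag cause drift, because the Fab is attached covalently and the tag plays no part in holding it.

Does the timing let you see the kinetics? A two-minute half-life means a dissociation rate constant near 0.006 per second, comfortably measurable. Twenty minutes covers ten half-lives and leaves about 0.1% bound, so carryover is negligible. Responses nearing the calculated capacity suggest that your concentrations reach high enough to constrain the maximum. The reference and blanks handle bulk shifts and drift, which matter at 25 RU, while overlapping duplicates in random order argue against a deteriorating surface.

Random coupling could still leave some Fab molecules with altered kinetics. Nothing you describe suggests that, and the fit itself will expose a substantial second population through systematic residuals. Any uniform effect of immobilization is part of the on-chip behaviour you intend to report.

I am therefore fairly confident that the simplest model is appropriate. Go straight on to the global 1:1 fit of both phases, inspect the residuals as usual, and file the results as on-chip constants at 25 °C.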